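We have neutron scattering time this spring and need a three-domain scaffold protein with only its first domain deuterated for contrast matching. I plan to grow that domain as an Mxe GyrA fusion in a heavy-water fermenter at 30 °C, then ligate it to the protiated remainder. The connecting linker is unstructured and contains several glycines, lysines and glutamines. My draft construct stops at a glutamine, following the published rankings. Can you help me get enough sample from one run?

Move the boundary to one of those glycines before committing any heavy water. Easily cleaved residues such as glutamine and lysine can also hydrolyze inside the bacteria, so something approaching half of your deuterated domain might be unable to ligate. Glycine normally holds that loss to around a tenth or less. Cooling to 18 °C also protects the fusion, but you would make substantially less of it.

Glycine has not worked equally well in every laboratory, so clone a second junction and compare both in ordinary medium for about six hours at 25 °C. Run thiol-free gels and divide band intensities by molecular mass. The free intein's share of intein plus fusion is the fraction wasted.

Bind the fusion to chitin without thiols, then give it at least 12 hours at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Check the beads, confirm the +124 Da thioester, and ligate near 1 mM if solubility allows. Scale up whichever construct gives more functional product per liter, rechecking survival if the deuterated run needs a longer or warmer induction.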